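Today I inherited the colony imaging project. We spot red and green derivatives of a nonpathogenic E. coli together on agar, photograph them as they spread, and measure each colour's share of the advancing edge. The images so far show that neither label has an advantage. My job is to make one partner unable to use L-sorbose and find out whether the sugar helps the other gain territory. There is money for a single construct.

Everything depends on which gene I remove. The transporter is tempting, but it is a phosphotransferase system, and cells without its SorAM membrane components can still grow on sorbose, probably because related systems let it in. Both colours might then spread equally while both were feeding, and I'd wrongly call the sugar unimportant.

I want the first dedicated enzyme after uptake that has no likely stand-in. That means an in-frame deletion of sorE, encoding sorbose-1-phosphate reductase. SorD is riskier because sorbitol metabolism has a counterpart. Support for this choice is narrow, so I'll test it in our strain.

First, I'll wash the cells and offer sorbose as the only carbon source, including parent and no-carbon controls. I'll wait 72 hours, since slow use can stay invisible for two days.

Second, I need to know whether sorbose harms the mutant, as it might if sugar phosphate builds up. An inhibited sector would narrow just as a hungry one does. I'll grow each strain in replicate broth cultures and calculate R, the growth-curve area with sorbose divided by the area without. Allowing for replicate variation, a mutant R near one suggests a clean block. A higher value suggests continued feeding, especially if the broth acidifies, and a lower one means inhibition.

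Third, if there is inhibition, I'll titrate sorbose to find a level that helps the parent and leaves the mutant unharmed, then check that level on single-strain colonies.

Fourth, I'll confirm that glucose growth is normal and that supplying sorE restores sorbose use.

Finally, I'll spot mixtures on nutrient agar with and without sorbose. My competitive index is the final mutant-to-parent ratio at the edge divided by the inoculum ratio. Across replicate colonies, it should be near one without sorbose. If I can't remove the inhibition, I'll attribute lost territory to missing nutrition and sugar sensitivity together.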